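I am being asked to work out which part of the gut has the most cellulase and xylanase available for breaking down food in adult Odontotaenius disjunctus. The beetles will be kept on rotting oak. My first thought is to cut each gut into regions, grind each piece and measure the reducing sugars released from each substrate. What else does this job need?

Grinding would mislead me. In these adults, intact midguts come first for both enzymes, but only about a fifth of that activity comes out with their contents. The combined hindgut contents outrank the midgut's, clearly for xylanase and less certainly for cellulase.

So I need to slit each segment in buffer, open the midgut's peritrophic membrane and collect everything inside, extracting the wood particles too. Whether the enzyme left with the wall reaches food is unsettled. I'll rank by contents per gram of beetle, adding the two hindgut compartments, and list wall activity separately.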